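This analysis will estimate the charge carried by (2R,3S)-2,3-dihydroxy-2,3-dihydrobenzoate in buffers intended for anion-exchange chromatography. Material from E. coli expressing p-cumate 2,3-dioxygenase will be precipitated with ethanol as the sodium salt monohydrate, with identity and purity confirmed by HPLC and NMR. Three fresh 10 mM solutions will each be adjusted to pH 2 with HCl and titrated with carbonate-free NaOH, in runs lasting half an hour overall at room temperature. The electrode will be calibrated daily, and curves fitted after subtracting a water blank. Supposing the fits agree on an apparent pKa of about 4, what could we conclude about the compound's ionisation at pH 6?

The main thing to consider is whether the compound survives the trip to pH 2. Arene cis-dihydrodiols undergo acid-catalysed dehydration to phenols, and yours would give 3-hydroxybenzoic or salicylic acid. The former also has a pKa near 4, so a decomposed sample could give convincing, reproducible curves, and purity checks made beforehand would not reveal it.

However, a large fraction would have to aromatise within minutes for the fit to describe the wrong molecule. Dehydration proceeds through a cyclohexadienyl cation, which the electron-withdrawing carboxyl group on the diene strongly destabilises. Yours should therefore be among the more acid-tolerant dihydrodiols, and it meets only about 0.01 M acid, at room temperature, for part of a half-hour run. I would expect little loss. The easy decarboxylative aromatisation of the 1,2-diol isomer does not carry over either, because your carboxyl sits on an alkene carbon. A pKa near 4 is reasonable for such an unsaturated acid with nearby hydroxyls.

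The apparent pKa also depends on ionic strength, which will differ between the titration and your buffers. That shift should be roughly 0.1–0.2 units, whereas the pKa would have to rise by about a whole unit to bring ionisation at pH 6 down to 90%.

You could therefore conclude that the compound is almost entirely the monoanion at pH 6. Two units above the pKa, the ratio of carboxylate to acid is about 100:1, giving about 99% ionisation and a mean charge of about −0.99. The two hydroxyls are ordinary alcohols and remain uncharged. Treat it as a singly charged anion for the chromatography, and load at low ionic strength.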